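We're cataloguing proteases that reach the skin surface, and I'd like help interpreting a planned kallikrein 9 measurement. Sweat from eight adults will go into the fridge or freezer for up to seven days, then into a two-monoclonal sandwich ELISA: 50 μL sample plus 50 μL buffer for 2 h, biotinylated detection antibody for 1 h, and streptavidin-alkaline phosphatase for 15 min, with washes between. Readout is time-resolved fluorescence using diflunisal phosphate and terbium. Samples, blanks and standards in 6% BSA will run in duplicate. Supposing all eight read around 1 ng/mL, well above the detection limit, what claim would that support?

A signal well above blank requires both monoclonals to bind, which is good evidence for KLK9 protein. Could a week of storage in protease-containing sweat mislead you? Cold slows proteolysis, and any degradation would tend to destroy epitopes and lower the reading. That would matter for a negative result, but with all eight clearly positive, even losing half would only mean that fresh sweat held about 2 ng/mL. The antibodies may also recognise inactive forms, so the claim concerns presence rather than activity.

You could report that immunoreactive KLK9 was present in sweat from all eight adults, at roughly 1 ng/mL as assayed, and add it to your skin-surface catalogue.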